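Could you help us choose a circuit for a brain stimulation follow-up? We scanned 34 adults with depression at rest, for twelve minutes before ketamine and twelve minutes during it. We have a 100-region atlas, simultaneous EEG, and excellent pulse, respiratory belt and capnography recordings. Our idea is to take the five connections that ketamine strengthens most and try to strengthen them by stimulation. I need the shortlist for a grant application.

Each correlation in your data reflects shared neural activity together with shared effects of pulsation, breathing and movement. Ketamine can change all of these. Even excellent recordings leave some spatially structured artefact unexplained, so your strongest increases could be noise. Physiological or tissue regression can yield mostly increases where removing noise by independent component analysis (ICA) yields mostly decreases. Examine that before ranking anything.

1. Measure how much the infusion changed heart rate, breathing and movement.

2. Decompose every run with spatial ICA. Label noise with FIX, reviewing maps, time courses and spectra both on and off the drug.

3. Build one primary regression containing the noise time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. Apply the same 0.01 Hz high-pass filter to data and regressors.

4. Fit three alternatives: motion plus physiology, motion plus white matter and cerebrospinal fluid, and motion plus ICA noise.

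5. Check whether regressor count explains any disagreement. Randomise the Fourier phases of each ICA and physiological regressor until it correlates with its original at |r| < 0.1, then add these surrogates to the tissue model. If increases persist, count does not explain a reversal. If the ICA result reappears, suspect nonspecific signal loss.

6. In every pipeline, test atanh(r_drug) − atanh(r_baseline) across patients, controlling the false discovery rate. Tabulate increases, decreases and overlap, and cross-check with network dual regression, which tends to be steadier.

7. Shortlist only increases that agree across pipelines. Expect few, possibly fewer than five, and label the others pipeline-dependent.

If drug-related noise is substantial or unknown, lead the application with the ICA result and show the rest alongside. This is a judgement on limited evidence, since ICA can also discard neural signal. Your EEG may not decide the matter, because its changes need not track those in fMRI. Describe the targets as BOLD connectivity changes under the stated clean-up.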